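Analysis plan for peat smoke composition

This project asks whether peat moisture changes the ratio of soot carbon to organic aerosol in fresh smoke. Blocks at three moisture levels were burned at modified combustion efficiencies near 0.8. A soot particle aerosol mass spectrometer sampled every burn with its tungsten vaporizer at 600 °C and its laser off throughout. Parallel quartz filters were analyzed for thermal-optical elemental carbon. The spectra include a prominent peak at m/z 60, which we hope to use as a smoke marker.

When smoke like this meets the instrument's 1064 nm laser, organics can apparently char and yield C₅⁺, at m/z 60, along with larger clusters. Black carbon must then be calculated from C₁⁺–C₄⁺ alone. Our laser was never on, so that source of ions is absent, and our soot measurement comes from filters. We will use standard processing.

We will fit the spectra at high resolution, remove gas-phase contributions using filtered-air blanks, and sum the organic ions without any cluster cutoff. Dividing their nitrate-equivalent mass by the organic relative ionization efficiency and the collection efficiency will give organic aerosol mass.

The fitted C₂H₄O₂⁺ signal at m/z 60 will take its customary interpretation as a fragment of levoglucosan and related sugars. We will report it as a fraction of total organic signal.

For each burn, we will divide elemental carbon by organic aerosol averaged over the filter's sampling period, allowing for any difference in dilution. Where elemental carbon is undetectable, we will report an upper bound. Moisture comparisons will treat each burn as one replicate.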